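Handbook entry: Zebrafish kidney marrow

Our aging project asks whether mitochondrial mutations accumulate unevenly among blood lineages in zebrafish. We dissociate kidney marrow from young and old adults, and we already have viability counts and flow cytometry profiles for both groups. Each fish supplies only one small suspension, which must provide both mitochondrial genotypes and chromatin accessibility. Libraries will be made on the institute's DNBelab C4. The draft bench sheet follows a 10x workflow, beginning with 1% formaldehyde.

The detail that matters is that formaldehyde-fixed cells would be entering a C4. That pairing can cut the mitochondrial share to a third or less of what methanol gives, possibly because crosslinked DNA amplifies poorly after encapsulation.

1. Change the fixative to 1 mL of precooled absolute methanol, and hold the washed cells on ice for 10 minutes. This avoids crosslinks and should also sharpen signal at transcription start sites.

2. Spin at 300 × g for 5 minutes at 4°C and rinse with cold PBS to remove the alcohol.

3. Give the cells 10 minutes on ice in permeabilization buffer with 0.1% NP-40 as its only detergent, then wash three times before tagmentation. Stripping them to nuclei would lose the mitochondria.

4. Try spare marrow first, because the supporting evidence is slim and comes from mammalian cells. Split it between the two fixatives and a nuclei preparation, and compare mitochondrial share and peak quality at equal depth.

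5. Budget reads from that trial, masking nuclear mitochondrial copies in the zebrafish reference so that they do not divert genuine reads.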